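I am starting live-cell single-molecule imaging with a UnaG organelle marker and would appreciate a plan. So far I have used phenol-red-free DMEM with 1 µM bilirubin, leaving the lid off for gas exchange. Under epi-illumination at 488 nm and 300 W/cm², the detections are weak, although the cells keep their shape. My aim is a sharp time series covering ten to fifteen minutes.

Every UnaG blink ends when its bilirubin is photo-oxidized, and the next begins when a fresh bilirubin binds. Oxygen therefore shortens the bright period, whereas recovery depends on ligand supply. Depleting it gives you about fivefold slower off-switching and brighter detections without ending the cycle. Your open dish loses photons, and cells that hold their shape may already have stopped moving inside.

First, make up high-glucose, phenol-red-free DMEM with 75 mM HEPES (pH 8) plus 2% w/v glucose. When ready to acquire, add 400 µg/mL catalase, 560 µg/mL glucose oxidase and 0.3 µM bilirubin, and cover the cells with an ample volume.

Next, keep your intensity and try exposures just above 150 ms. The fluorescent fraction is k_on/(k_on + k_off). Here k_on ≈ 0.12 × 0.3 and k_off ≈ 0.02 × 300 per second, giving about 0.6%. Raise bilirubin toward 1 µM if emitters are too sparse.

Finally, restore growth medium. The buffer should protect cells for hours afterwards, but only one line supports this, so compare motion and viability against unlit neighbors.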